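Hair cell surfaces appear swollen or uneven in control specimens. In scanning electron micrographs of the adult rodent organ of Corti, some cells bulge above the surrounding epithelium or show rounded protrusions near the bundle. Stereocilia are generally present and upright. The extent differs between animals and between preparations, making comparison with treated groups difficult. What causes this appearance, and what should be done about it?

This is most likely apical blebbing from specimen preparation, given that it affects controls, spares the bundles and varies between runs. The usual cause is delayed or poor fixative access, since hair cells swell within minutes of losing their oxygen supply. Unsuitable buffer osmolality and forceful perfusion come next. Drying shrinkage can also leave hair cells standing above their neighbors, usually with cracks.

Open the oval window and apex immediately after death, and gently perfuse fresh 2.5% glutaraldehyde in 0.1 M cacodylate with 2 mM calcium chloride. Fix overnight before decalcifying, postfix in 1% osmium for an hour, dehydrate gradually and keep the tissue submerged until critical point drying. If bulging persists, try transcardial fixation first.

To find the source, compare the usual method in one ear with immediate perfusion in the other, and dry them together. Improvement implicates fixation, while distortion in both suggests the solutions or drying. Bulging that consistently affects one cell type and tracks age or strain may be real, even in controls. In wild-type FVB/NJ mice, for example, inner hair cell cuticular plates can enlarge and develop a small knob by about four months. Check such bulges in resin sections or phalloidin-stained whole mounts, where an even, continuous plate argues against damage.

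For existing specimens, score bulging separately from bundle damage and cell loss, blind and within preparation batches. Avoid attributing it to treatment unless it clearly exceeds that in controls of the same age and strain processed alongside.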